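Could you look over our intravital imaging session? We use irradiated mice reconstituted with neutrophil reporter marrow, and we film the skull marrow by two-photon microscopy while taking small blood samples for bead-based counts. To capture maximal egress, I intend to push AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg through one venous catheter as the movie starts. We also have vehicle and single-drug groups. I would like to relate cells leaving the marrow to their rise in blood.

Change the injection timing before booking the microscope. One push gives a tidy starting frame, but these doses delivered together can cause rapid death, even in mice with normal marrow. The same amounts have been tolerated with AMD3100 leading by 20 minutes.

1. Record a baseline movie and draw a baseline blood sample before either drug.
2. Deliver AMD3100 and flush the catheter with saline, so that none remains to enter with the next injection.
3. Wait a full 20 minutes, filming if you wish. Do not trim the wait or swap the order, since neither alternative is known to be safe.
4. Deliver CXCL1 intravenously and label that frame time zero.
5. Rehearse this sequence in a few mice with your actual catheter and anesthetic before committing the cohort. Support for the hazard is slim and other labs' experience is mixed, so you need to check tolerability on your own rig. Agree on humane endpoints, and have someone watch the animal continuously after CXCL1, because anesthesia can hide distress. If breathing or other vital signs deteriorate, stop and reassess dose, route and interval.
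6. Give every comparison mouse two injections and identical flushes, substituting vehicle where needed.
7. Take small blood samples at one, two and three hours to find the peak. Divide each absolute neutrophil count by the same animal's starting count, and present both values beside the movies, since low starting counts exaggerate ratios.
8. Initially dilute blood from the combination group about twice as much as blood from single-drug groups, then refine this from the rehearsal. Anticipate around eight times baseline with one drug and a roughly additive 10 to 14 times with both.

Proceed once the combination mice remain stable and their counts exceed those with either drug alone. When interpreting the movies, remember that AMD3100 has already been acting for 20 minutes at time zero.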